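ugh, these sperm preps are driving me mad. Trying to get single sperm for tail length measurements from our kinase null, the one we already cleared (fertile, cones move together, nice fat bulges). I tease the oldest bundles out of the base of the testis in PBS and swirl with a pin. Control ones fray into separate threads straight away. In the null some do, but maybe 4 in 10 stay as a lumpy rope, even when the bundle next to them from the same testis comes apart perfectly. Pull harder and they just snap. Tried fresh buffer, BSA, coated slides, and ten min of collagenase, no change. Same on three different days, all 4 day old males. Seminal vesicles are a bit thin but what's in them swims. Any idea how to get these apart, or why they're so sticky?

My bet is that those ropes are cysts that failed to individualize, so your null may have a phenotype after all. Spermatids share one membrane until the actin cones strip out the cytoplasm and wrap each separately. If that fails, no buffer will part them. Leftover cytoplasm would explain the lumps, and fewer finished sperm the thin vesicles. Your earlier checks can't rule this out: the good cysts would keep the males fertile, and whole cysts can fail despite tidy cones and fat bulges.

The other possibility is that you're picking up immature cysts, which also won't fray, because the null has fewer mature ones at the base. Surface stickiness is unlikely when the neighbouring bundle separates in the same drop.

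I'd check these alongside controls:

- Put a fresh rope under phase contrast today. Blobs of cytoplasm enclosing several tails suggest they are still joined.
- Get TEM cross-sections of testes from several males aged two to four days, even if the other checks look normal. Pick mature cysts by their central position and dark major mitochondrial derivatives, using controls to see how often that admits unfinished ones. Score failed enclosure (several axonemes inside one membrane) separately from excess cytoplasm in enclosed spermatids, as fractions of cysts per male.
- Fix ropes in 4% formaldehyde for 20 minutes and stain with phalloidin and DAPI. Immature cysts should be fairly smooth, with cones not yet formed, at the heads or in one bulge. Needle-shaped nuclei with multiple lumps and stray or absent cones favour failure, especially if tails remain joined behind the cones.
- Count cystic bulges and waste bags blind in about ten males per genotype. Normal bulge numbers with fewer waste bags suggest the cones aren't finishing.

For tail lengths, use seminal vesicle sperm from both genotypes. Hold males away from females for five to seven days, nick a vesicle in PBS, and gently spread the sperm until single ones lie clear. Measure only intact ones, using DAPI to find the head, and note that you're sampling the successful sperm.

Keep scoring ropes per male, because that 4 in 10 could be your result. Check that it persists over a deficiency or disappears with a rescue construct before attributing it to the kinase.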